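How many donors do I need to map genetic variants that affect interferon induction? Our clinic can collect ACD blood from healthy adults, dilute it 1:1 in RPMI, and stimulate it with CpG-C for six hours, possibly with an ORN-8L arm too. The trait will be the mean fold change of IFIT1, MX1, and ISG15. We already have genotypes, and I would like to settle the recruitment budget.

Confirm that your trait exists before calculating power. Although CpG-C induces interferon in purified mononuclear cells, both your oligonucleotides are likely to give mostly IL-1/NF-κB transcription in six-hour ACD blood. You could end up mapping noise. Switch to the small molecule R837 or R848, which induces interferon in that matrix, or use purified cells if TLR9 is essential. Experience differs among labs, so first try several doses in both preparations from a few donors, including R848 and IFN-α controls. Then size the cohort using the variation in a condition that responds.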